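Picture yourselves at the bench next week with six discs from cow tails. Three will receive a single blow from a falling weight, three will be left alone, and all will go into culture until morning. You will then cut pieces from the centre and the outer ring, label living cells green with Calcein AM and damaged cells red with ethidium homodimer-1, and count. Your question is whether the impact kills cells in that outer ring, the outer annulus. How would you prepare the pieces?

Give them an hour in collagenase before they see any dye. Use Collagenase P at 1 mg/mL, in serum-free high-glucose DMEM at 37°C, on bone-free pieces 3 to 5 mm across.

Why? Because in bovine outer annulus, direct staining leaves most living cells dark. You cannot count a dark cell, but you do count the red ones. Even your unstruck discs would come out a few percent alive, and you would have no room left to see an injury. After the enzyme, healthy tissue reads around ninety percent.

Now, some of you are thinking that a dead control would warn you. What does a dead control look like? Red, with no green, exactly as it should. It takes a fresh, living piece to show that green is going missing, so you need both kinds of control for each region.

Next week, then, digest everything, controls included. Stain for an hour at 37°C in the dark, wash twice, and image at fixed settings. Take green over green plus red, and compare struck with unstruck discs on those numbers.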